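A PCR band of exactly the right length, spanning the join between donor and plant DNA, looks like proof of gene replacement. I read that the donor can recreate that join by itself and settle elsewhere in the genome. That may be one reason why the band overpredicts heritable replacement, and the offspring have to be tested.

My other reading was on magnetic resonance of mouse spinal cord. A peak conventionally labelled myo-inositol is probably mainly glycine there, the two being nearly superimposed, so its rise can be mistaken for a glial reaction. Both signals are real, but each has more possible sources than its label admits.

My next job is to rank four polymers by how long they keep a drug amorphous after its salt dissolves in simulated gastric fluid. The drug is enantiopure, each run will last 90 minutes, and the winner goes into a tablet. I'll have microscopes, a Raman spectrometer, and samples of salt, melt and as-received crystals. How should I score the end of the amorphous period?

I'm tempted to time the shift of one band from its melt position, but that would again give a lone signal a single owner. Like the misplaced donor or the glycine, an unfamiliar polymorph could supply the reading I'm hoping for. Lifetimes would come out too long, and a polymer that merely redirected crystallization might win. I don't know that any of these will do so.

Still, a band at the melt position is evidence against only the crystals I've measured, and even a perfect sphere can be crystalline. My endpoint will be the first detectable order. Every five minutes I'll examine the dissolving surface, suspension and sediment, wet, by second harmonic generation with rotating polarization, using Raman maps to discount the starting salt. I'll repeat each run, since different forms may appear. A polymer earns time only while the separated drug shows no order and its whole spectrum, C–H region included, matches the melt.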